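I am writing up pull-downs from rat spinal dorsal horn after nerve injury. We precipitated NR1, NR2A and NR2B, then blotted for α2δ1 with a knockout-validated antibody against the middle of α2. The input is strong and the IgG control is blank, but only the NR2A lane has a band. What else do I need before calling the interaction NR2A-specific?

You need antibodies to other epitopes. Yours could recognize α2δ1 in the input and with NR2A yet miss the pool bound to other subunits, which knockout validation cannot exclude. Split every reduced eluate between replicate blots, each with input and IgG lanes. Probe for the α2 N terminus and for δ1, using gradient gels and 0.2 µm PVDF to retain small δ1. Count a subunit as associated when both signals reproducibly exceed IgG, whatever your original antibody shows. Evidence for this problem is limited and differing glycosylation is only a possible cause, but these blots test your claim directly.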